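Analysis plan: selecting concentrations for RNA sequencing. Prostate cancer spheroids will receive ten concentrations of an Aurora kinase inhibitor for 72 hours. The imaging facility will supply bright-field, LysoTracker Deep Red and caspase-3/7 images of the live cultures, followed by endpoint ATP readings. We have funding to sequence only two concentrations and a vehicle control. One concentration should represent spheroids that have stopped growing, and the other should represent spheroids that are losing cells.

We will analyze total Deep Red fluorescence as a measure of viable tissue and fit it with a descending curve. The dye collects in the living outer layers. Although it is familiar as a senescence marker, searching for a fluorescence peak would misdirect our sampling, because arrested spheroids are smaller than controls and any slight brightening will not make up the difference.

**Acquisition.** Spheroids will be kept below about 450 µm to limit spontaneous core apoptosis. Spare wells will provide pretreatment ATP. The caspase probe will go in with the inhibitor, and 20 nM Deep Red will follow treatment. We will fix the imaging time where uptake starts to level off, probably near eight hours, and then measure ATP in the imaged wells.

**Fitting.** We will extract total and mean fluorescence, area, and roundness, defined as perimeter²/(4π × area). Increased area with roundness rising above one will be flagged as possible disintegration. After normalization to vehicle, we will fit one falling sigmoid, or two steps if growth inhibition and killing separate. Each EC50 will lie halfway between that phase's maximum and minimum response. Disagreement with ATP beyond about twofold will prompt review.

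**Selection.** The concentration at which final ATP equals pretreatment ATP will be our provisional boundary between arrest and killing. The arrest sample will come from just below it, where total fluorescence is already reduced but spheroids remain intact, with preserved mean intensity and little caspase signal. The killing sample will come from above it, where dimming accompanies caspase activation. If no concentration meets the arrest criteria, we will report that the effects overlap.

**Limits.** Support for this interpretation is confined to a few drugs and prostate lines treated for two to four days. We will confirm agreement with ATP before committing samples to sequencing.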